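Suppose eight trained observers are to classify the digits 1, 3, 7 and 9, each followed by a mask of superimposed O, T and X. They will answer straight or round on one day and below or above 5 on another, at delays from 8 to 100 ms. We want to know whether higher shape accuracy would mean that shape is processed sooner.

Assume each digit is either seen, with probability s, or guessed correctly with probability g. Accuracy is then s+(1−s)g. This mask hides 1 and 7 best, so guessing "straight" would rescue both, whereas any magnitude guess rescues only one. That probably explains shape's usual lead, though shape may also need less information.

Averages cannot reveal this. Add present/absent trials and fit s = 1−exp(−(delay/α)^β), with α per digit, another for blanks, and guessing per task. Refit with α per task. If the digit version's AICc is over 10 lower, report that visibility could explain the gap. Otherwise, leave it unexplained.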